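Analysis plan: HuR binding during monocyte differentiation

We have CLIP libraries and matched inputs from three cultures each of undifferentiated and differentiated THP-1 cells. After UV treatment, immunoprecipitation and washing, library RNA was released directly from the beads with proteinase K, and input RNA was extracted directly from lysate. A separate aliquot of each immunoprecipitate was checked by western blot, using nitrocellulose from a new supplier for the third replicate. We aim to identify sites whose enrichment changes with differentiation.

Analyse all three replicates together, with no adjustment for membrane supplier. The product matters when RNA is imaged on nitrocellulose or recovered from it, because some membranes retain non-crosslinked sample RNA, even ones with little contaminating RNA of their own. Here, all sequenced RNA came straight from beads or lysate, and only the western aliquots touched a membrane. Retention therefore cannot have contributed any reads. We will call peaks against matched inputs, confirm replicate agreement, and test for changes in enrichment with the usual control of the false discovery rate.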